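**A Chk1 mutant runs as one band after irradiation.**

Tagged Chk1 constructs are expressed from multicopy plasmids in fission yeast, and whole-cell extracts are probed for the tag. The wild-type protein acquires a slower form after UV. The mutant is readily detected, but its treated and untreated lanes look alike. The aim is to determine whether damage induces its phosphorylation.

**Possible causes:** Phosphorylation is either absent or too scarce to give a visible shift. Multicopy expression reduces the shifted fraction, and mutations may reduce it further. A normal wild-type lane does not distinguish these possibilities.

**Action:** Combine enrichment with phospho-specific detection.

1. Harvest mutant, wild-type, S345A and empty-vector cells, both untreated and after recovery from 100 J/m² UV.
2. Bead-beat in cold lysis buffer containing 50 mM NaF, orthovanadate and protease inhibitors, then clear at low speed.
3. Incubate 10 mg of protein in 500 µL with mouse anti-tag antibody for one hour at 4°C. Add 50 µL of protein A beads for a second hour.
4. Wash three times and boil for five minutes in 120 µL of 2× Laemmli buffer.
5. Blot 55 µL for phospho-S345 and 55 µL with rabbit anti-tag.

**Interpretation:** Accept a reproducible induced phospho-band of any strength. Record its absence as "no detectable S345 phosphorylation" only if wild type responds, negative controls are blank, and mutant and wild-type recovery are similar. Repeat if recovery is poor. If a negative mutant survives UV normally, question the assay's sensitivity. Other sites remain untested.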